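Anyone chemically coupling protein to beads would expect the protein on them to be coupled. Apparently some beads grab their target filament only once, probably because their protein was simply stuck on and pulls away. Mock beads, given protein but no coupling link, expose this. More broadly, a reagent's presence on a solid doesn't prove that it arrived by the intended route.

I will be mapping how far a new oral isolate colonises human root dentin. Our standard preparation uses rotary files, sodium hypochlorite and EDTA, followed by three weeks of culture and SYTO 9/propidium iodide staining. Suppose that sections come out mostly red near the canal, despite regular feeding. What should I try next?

I would again be trusting a reagent to stay only at its intended site, although surrounding surfaces can catch it too. With dentin as the bead and dye as the stray protein, I might discard a healthy isolate as a poor survivor.

On limited evidence, hypochlorite, especially with EDTA, can redden bacteria-free dentin in a fading gradient, probably through trapped dye. Extra washing may help beads, but cannot repair eroded collagen. I would stain uninfected roots prepared with and without hypochlorite, using identical imaging settings. Red confined to the first group would implicate preparation. For colonisation, I would start again with fresh roots, using only saline, brief sonically activated 17% EDTA and ultrapure water.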